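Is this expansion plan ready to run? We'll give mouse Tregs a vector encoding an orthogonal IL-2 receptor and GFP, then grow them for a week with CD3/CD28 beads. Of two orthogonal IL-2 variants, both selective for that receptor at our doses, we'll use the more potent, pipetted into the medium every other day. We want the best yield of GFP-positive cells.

The usual concern is feeding untransduced neighbors, but your ligand is selective at the doses you'll use.

You are choosing an engineered receptor's partner by potency, which can mislead when the two are made as one molecule. A tight binder then probably engages just after synthesis and gets its receptor degraded. Whatever the mechanism, a potent IL-2 fusion can leave Tregs nearly starved while a weak one sustains them.

That reversal requires a ligand tethered to its receptor. Your vector encodes only the receptor and marker, and the cytokine arrives by pipette. Soluble potency therefore describes the very conditions in which you'll use it, and a much weaker variant would simply give poorer support at the same dose.

Go ahead with the potent variant, feed every other day as planned, and count GFP-positive cells at the end of the week.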